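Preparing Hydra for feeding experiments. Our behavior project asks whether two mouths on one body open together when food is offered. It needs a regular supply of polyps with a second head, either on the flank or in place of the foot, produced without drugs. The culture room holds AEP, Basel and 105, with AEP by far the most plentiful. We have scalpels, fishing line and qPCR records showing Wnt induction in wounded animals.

The usual approach is to wound the most plentiful stock and take rising Wnt expression as a promise of heads, but this can yield no usable animals. All three stocks induce Wnt genes, while only Basel and 105 are expected to form ectopic heads.

1. Expand Basel, with 105 as the alternative. This choice matters most, since careful surgery on AEP can still give nothing.
2. Remove both head and foot just before impalement. Existing organizers suppress new heads even when early Wnt expression looks normal.
3. For a head on the flank, leave the line crosswise through the middle of the column for 12 hours. Briefer wounds give fewer ectopic tentacles.
4. For a head in place of the foot, thread lengthwise for 12 hours and then amputate the oral half. Never skip this cut. The regenerating oral end probably regains inhibition first, and leaving it gives few or no aboral heads.
5. Accompany each batch with crosswise-impaled Basel lacking head and foot, which shows that the procedure works, and impaled intact polyps, which should stay negative. Add an immediate-withdrawal group to show what wound duration contributes.
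6. Record ectopic tentacles per polyp four days after injury. Note complete heads separately, because a lone tentacle is of no use for observing mouths.
7. To check that the structures depend on TCF, let spare animals recover in 5 µM iCRT14. Expect fewer tentacles than in 0.05% DMSO.
8. Set batch sizes from a pilot, because the yield of our own cultures determines how many polyps we need.

The strain guidance rests on little evidence, all from transverse wounds, so test AEP beside Basel before assuming its lengthwise response. Nothing here rules out AEP for grafting, ordinary regeneration or drug-induced heads.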